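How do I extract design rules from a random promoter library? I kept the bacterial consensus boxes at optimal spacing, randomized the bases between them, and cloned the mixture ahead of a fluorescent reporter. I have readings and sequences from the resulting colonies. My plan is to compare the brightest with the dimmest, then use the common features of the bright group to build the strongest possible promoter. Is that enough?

First compare colony yield and sequence composition with two control libraries, one with suboptimal spacing and one lacking the boxes. Use equal DNA, the same competent cells and replicate assemblies, and sequence a few dozen clones from each. Markedly fewer colonies or overrepresented motifs suggest that cloning filtered your library. Designs like yours can lose most variants, even with translation turned down. Bright and dim survivors may then share a motif that saved them by reducing transcription, which your comparison would miss. Your brightest clone would give only a lower bound on the maximum.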